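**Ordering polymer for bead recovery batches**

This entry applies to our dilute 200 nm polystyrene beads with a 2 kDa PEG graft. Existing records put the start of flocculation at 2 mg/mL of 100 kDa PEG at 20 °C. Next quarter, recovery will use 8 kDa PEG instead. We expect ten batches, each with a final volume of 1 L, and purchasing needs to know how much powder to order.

Such beads need roughly 40–50 times more short PEG than 100 kDa PEG by mass, far more than coil-size scaling predicts.

1. Estimate onset at 80–100 mg/mL. Ten liters then need 0.8–1 kg just to start flocculating.
2. Provisionally budget 1.5 kg, because batches must run above onset.
3. Before ordering, test 0–150 mg/mL from a 300 mg/mL stock at working bead concentration and 20 °C, because the factor is poorly established. Look for rapid settling, and go higher if needed.
4. Multiply the confirmed working dose by 10 L to fix the order.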